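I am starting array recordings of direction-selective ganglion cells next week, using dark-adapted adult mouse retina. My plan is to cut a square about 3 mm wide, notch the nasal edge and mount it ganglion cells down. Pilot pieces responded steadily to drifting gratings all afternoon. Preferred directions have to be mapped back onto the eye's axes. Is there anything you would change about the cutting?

Keep the square and the notch. Shape becomes a concern in chick retina, and plausibly in other birds, where corners tend to set off spreading depression, a travelling depolarisation that can silence a whole piece. That tissue calls for a rounded outline and a sketch for orientation. Yours comes from mice, which do not normally need this precaution, and your steady pilot responses agree. Cut cleanly, handle only the margin, and record where the nasal notch lies on the array so that you can convert preferred directions into retinal coordinates.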